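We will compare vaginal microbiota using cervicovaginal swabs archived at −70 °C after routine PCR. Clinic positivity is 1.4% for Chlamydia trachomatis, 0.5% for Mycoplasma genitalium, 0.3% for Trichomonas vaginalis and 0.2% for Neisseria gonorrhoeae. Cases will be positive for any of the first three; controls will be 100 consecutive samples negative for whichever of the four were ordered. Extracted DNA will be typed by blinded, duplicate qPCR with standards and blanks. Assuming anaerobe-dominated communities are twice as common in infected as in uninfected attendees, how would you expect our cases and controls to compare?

The controls are negative only for the tests that were ordered, so some could carry an infection that nobody looked for. That would make them resemble the cases and pull the comparison towards no difference.

The clinic's positivity rates show how small the effect would be. All four infections together total about 2.4%, so even if none had been screened out, only two or three of 100 controls would be expected to be infected. Every control has passed at least one test, and if that was usually chlamydia, the figure is nearer one. For a rough illustration, suppose that 30% of uninfected and 60% of infected attendees have anaerobe-dominated communities. One or two hidden infections would raise the control figure to between 30.3% and 30.6%, taking the ratio from 2.0 to no lower than about 1.96. That shift is far smaller than the sampling uncertainty in 100 controls, which is roughly nine percentage points either way at 95% confidence. The control definition is adequate as it stands.

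Both groups come from the same archive and undergo the same blinded typing, and storage at −70 °C preserves bacterial DNA well. I would expect anaerobe-dominated communities to be about twice as common in your cases as in your controls, with Lactobacillus-dominated communities correspondingly more frequent among the controls.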